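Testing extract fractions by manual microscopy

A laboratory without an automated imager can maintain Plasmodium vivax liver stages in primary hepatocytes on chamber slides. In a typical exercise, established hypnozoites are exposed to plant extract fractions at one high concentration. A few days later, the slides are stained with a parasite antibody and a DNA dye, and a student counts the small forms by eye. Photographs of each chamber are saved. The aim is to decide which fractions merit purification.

Keeping only the fractions with few parasites could discard the best one. A damaged hypnozoite still stains until it is cleared, and clearance appears to depend on a healthy hepatocyte. As the dose rises, counts can fall and then climb back when the host is injured. A selective fraction tested too high may thus resemble vehicle, whoever or whatever does the counting.

Count host nuclei in the photographs, using equal areas for every chamber. Mark any chamber with roughly 20% fewer nuclei than vehicle as unresolved, even if its parasite count has not dropped. Retest those fractions at tenfold and hundredfold dilutions, counting both parasites and nuclei again.

Calculate inhibition as 100 × (vehicle − test)/(vehicle − positive control), with 200 nM nigericin as the control. Purify fractions that reproducibly exceed about 75% without nuclei loss. Expect most toxic fractions to prove nonselective.

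The rebound is known from one platform, and its mechanism is unproven. Check it on your slides by running a full dilution series and seeing whether parasites reappear where nuclei decline.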